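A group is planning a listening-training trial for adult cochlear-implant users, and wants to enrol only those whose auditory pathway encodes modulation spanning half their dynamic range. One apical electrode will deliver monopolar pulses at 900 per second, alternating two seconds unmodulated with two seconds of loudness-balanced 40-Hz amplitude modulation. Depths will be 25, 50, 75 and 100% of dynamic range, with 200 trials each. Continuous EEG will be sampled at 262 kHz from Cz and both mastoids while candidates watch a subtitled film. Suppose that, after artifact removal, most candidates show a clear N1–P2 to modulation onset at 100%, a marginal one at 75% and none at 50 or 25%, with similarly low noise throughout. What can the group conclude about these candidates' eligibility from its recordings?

Eligibility turns on encoding at 50% depth, and the recordings show a cortical change response only at greater depths. The question is whether that absence marks the limit of encoding or the limit of this response.

Two hundred trials and similarly low noise make unequal recording quality an unlikely explanation. The fast sampling helps with removing pulse artifacts, and a clear N1–P2 at 100% suggests that the montage and passive viewing are adequate. Two seconds between changes may reduce amplitude through adaptation, but that interval applies at every depth.

Modulation rate matters more. At a few hertz, the cortex can respond to individual rises and falls in loudness. At 40 Hz, these merge into roughness, and N1–P2 mainly registers the transition. Loudness balancing deliberately removes the overall level cue that would otherwise help drive it. The response could thus sink below detection while neurons continue to follow the envelope. Half the dynamic range is also a large modulation, which I would expect most implant users to hear. Apparent failure in most candidates points towards an insensitive measure.

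That same rate is well suited to evoking a steady-state response, and the group would already hold 400 seconds of modulated stimulation per depth. Phase-locked activity at 40 Hz would address encoding directly. The stimulation artifact also carries that frequency, but pulses are about 1.1 milliseconds apart, and sampling at 262 kHz should allow interpolation across each one. Monopolar artifact tails could still survive, especially beside the implant.

The group cannot declare these candidates ineligible from the missing N1–P2. I would instead analyse the existing 50% recordings for the 40-Hz steady-state response, using Cz against the contralateral mastoid, and check that its amplitude and phase stabilize as blanking lengthens, with a lag distinct from the artifact. A neural response would support enrolment, while its absence would leave eligibility unresolved. I am confident that exclusion is unjustified, and moderately confident that many will qualify.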